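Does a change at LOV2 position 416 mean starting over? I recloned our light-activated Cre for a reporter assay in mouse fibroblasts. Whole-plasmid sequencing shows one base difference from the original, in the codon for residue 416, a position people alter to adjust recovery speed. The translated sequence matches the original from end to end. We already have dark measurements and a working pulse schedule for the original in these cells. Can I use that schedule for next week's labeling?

Yes, keep your schedule. The worry applies when an amino acid controlling recovery is replaced. Then you should expect more activity in darkness, and shutoff may change far less than it does in isolated LOV2. Reports on this are limited and mixed, so anyone making such a replacement should check it against the parent with and without light. Your translation is identical, which makes this a silent change. Residue 416 and the photocycle are what they were before. Run the labeling with your routine unlit well, and skip the kinetic refitting.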